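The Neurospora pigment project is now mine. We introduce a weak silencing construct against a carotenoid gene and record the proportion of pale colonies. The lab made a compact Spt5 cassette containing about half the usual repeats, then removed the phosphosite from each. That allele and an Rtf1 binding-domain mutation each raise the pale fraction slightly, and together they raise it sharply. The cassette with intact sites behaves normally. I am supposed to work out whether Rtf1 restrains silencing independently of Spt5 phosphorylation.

Listing every difference from wild type, I get three: the sites, Rtf1 and the repeat count. I was about to dismiss the last because the cassette behaves normally. But that only shows that half the repeats suffice when everything else works. They might fail when both other changes are present, making one pathway look like two. Comparing the site mutant alone at two lengths would have the same blind spot.

The essential strain is thus the Rtf1 mutant carrying a synthesized, fully substituted, native-length array at the endogenous locus. I will score it within the complete set of eight genotypes, watching whether the short cassette with intact sites already enhances the Rtf1 defect.

For each length I will call the single-mutant pale fractions a and b. Assuming negligible background, a double near max(a, b) suggests epistasis, one near a + b − ab suggests independence, and one well above that shows synergy. Independent transformations will supply the uncertainty.

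Epistasis at native length would support a shared pathway, whatever the cassette does. The precedent is a single protein pair in fission yeast, so I cannot assume the outcome here.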